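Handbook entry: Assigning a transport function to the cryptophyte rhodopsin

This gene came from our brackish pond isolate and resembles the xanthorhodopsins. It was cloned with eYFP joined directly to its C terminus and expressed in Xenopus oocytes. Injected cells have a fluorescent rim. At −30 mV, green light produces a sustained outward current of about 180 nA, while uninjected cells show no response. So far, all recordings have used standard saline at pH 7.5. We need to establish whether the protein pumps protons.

Keep the existing construct. A C-terminal tag becomes a concern when a rhodopsin gives little or no photocurrent, because eYFP or even a short epitope can silence a working protein. That situation calls for an untagged version and a version with an N-terminal targeting leader and the Kir2.1 trafficking signal ahead of the tag. This fusion already gives about 180 nA, so it reaches the surface and functions there. Proceed with the usual characterization.

1. Inject about 30 ng of cRNA per oocyte. Prepare cells expressing a known proton pump from the same batch, and keep some uninjected. These provide a reference response and reveal light artifacts.
2. Incubate for two to three days at 16°C with 1 µM all-trans-retinal, so that the protein accumulates with its chromophore bound.
3. Record light responses from −120 to +30 mV, subtracting the dark current at each voltage. An outward current at one voltage could come from either a pump or a channel. An outward pump's current weakens toward negative voltages but keeps its direction.
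4. Replace bath sodium with N-methyl-D-glucamine and repeat the series. Then replace chloride with aspartate. A proton current should survive both changes. The chloride test matters because inward chloride transport also registers as outward current.
5. Repeat at external pH values spanning roughly 5.6 to 8.8. Expect less current in acid, where protons must be exported against a steeper gradient.
6. Return to the starting saline and record again, so that rundown is not mistaken for an effect of the solutions.
7. Inspect every curve for reversal, which would suggest a channel. If you find it, resequence the clone, since a single substitution at the conserved helix III arginine can make a pump conduct protons passively.

If the current survives both replacements, stays outward, and weakens with acid and negative voltage, report an outward proton pump.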